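An assay that needs a second event to display the first will miss cases in which only the first occurs.

In fruit flies, a fluorescent reporter of recombination placed inside a native gene can remain dark in certain neurons, although supplied with everything meant to switch it on. Those neurons possibly silence the whole region. The same insertion lights up other cells.

Similarly, an enzyme that cuts bacterial walls may leave no clear band in a gel made with them, probably because dense crosslinks hold the cut material in place. A more loosely linked wall can expose it. In both cases, the material that displays the activity helps decide whether any is seen.

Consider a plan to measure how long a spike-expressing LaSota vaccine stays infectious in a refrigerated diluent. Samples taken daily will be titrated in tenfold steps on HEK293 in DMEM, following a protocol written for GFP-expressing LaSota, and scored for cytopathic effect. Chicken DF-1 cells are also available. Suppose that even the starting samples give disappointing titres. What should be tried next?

Again there are two events, infection and visible injury, and a low count could reflect failure of either. The cell line corresponds to the neuron or the wall, and an undisturbed well to darkness or a missing band. This construct can infect HEK293 while rounding only scattered cells, so a sound diluent might be blamed for losses that never occurred.

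Analogy cannot identify better cells. DF-1 seems natural for a bird virus, but may show no effect at all. The practical choice is adherent Vero in serum-free VP-SFM. Seed 15,000 cells per well, add virus next day with 1 µg/mL TPCK-trypsin, and score aggregates and monolayer disruption against trypsin-treated mocks on days 4 and 7. Both construct and medium affect visibility, so the GFP protocol offers no assurance. Titrate one vaccine sample under both conditions before changing the diluent.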